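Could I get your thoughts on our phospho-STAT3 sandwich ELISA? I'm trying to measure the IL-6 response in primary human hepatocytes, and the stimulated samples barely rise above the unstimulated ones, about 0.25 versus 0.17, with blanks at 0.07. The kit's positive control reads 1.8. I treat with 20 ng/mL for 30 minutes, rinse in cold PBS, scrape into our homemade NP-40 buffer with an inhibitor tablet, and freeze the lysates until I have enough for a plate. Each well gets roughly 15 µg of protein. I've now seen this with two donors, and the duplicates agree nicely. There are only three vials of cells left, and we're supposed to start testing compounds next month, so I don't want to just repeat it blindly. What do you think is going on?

My best bet is that you're losing the phosphate during lysis. Many inhibitor tablets cover only proteases, and STAT3 pY705 needs protection from tyrosine phosphatases. Your positive control shows that detection works, but says nothing about sample preparation.

I'd consider these causes, in order:

- Phosphatase inhibition or extraction is inadequate. Check the tablet's label, and switch to the kit's lysis buffer with 1 mM activated orthovanadate and 10 mM fluoride. Mild NP-40 lysis can also leave activated STAT3 in the nuclear pellet. Lyse on ice, sonicate briefly before clearing, and store single-use aliquots at -80 °C.
- The cells are responding weakly. Hepatocytes can be sluggish after thawing, so allow 24 to 48 hours of recovery, then about four hours without serum. Your dose and timing are reasonable.
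- The IL-6 has lost activity. Both donors would fail with the same bad stock, so try a fresh aliquot made up with carrier protein.
- You're loading too little. Check the kit's range and try 15, 30 and 50 µg.

Before thawing another vial, use HepG2 cells, which respond well to IL-6. Compare untreated cells with old and fresh IL-6, lysing each condition in both your current buffer and the supplemented kit buffer. Rescue by the buffer or the cytokine identifies the problem. Also dilute the kit's positive control in your buffer to check for assay interference.

Lyse parallel wells directly in hot SDS sample buffer and blot for pY705 and total STAT3. Strong induction on the blot with a flat ELISA points to sample preparation or the assay.

Once HepG2 gives a severalfold response, spend one hepatocyte vial on 0, 20 and 100 ng/mL at 15 and 30 minutes, again with blot samples. If those stay flat, try another lot. I'd reserve more cells now anyway, since two vials leave little room for compound testing.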